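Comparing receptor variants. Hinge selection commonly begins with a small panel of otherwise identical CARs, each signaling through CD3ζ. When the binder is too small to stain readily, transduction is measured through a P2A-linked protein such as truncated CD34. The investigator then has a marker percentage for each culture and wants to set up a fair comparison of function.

Confirm receptor protein before adjusting cell numbers. A variant can express the marker yet accumulate almost no CAR, so marker normalization can disguise failed expression as a hinge effect. Because the frequency is unknown, check every construct. Immunoblot equal protein under reducing conditions for cytoplasmic CD3ζ. The CAR runs above endogenous CD3ζ (about 16 kDa) and is absent from untransduced cells. Divide its signal by the loading control and marker-positive fraction, remembering that this includes intracellular receptor. Normalize cultures only when expression is comparable. Otherwise, sequence the deficient construct and retest it without the marker.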